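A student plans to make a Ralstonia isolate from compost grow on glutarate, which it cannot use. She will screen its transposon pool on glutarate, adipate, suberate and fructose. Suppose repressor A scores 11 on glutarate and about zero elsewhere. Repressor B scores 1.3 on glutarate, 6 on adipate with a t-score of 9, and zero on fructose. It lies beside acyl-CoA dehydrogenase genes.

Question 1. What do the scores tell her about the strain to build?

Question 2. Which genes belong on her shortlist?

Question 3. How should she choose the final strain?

Answer 1. The usual approach is to delete A and expect strong growth, but that treats relative enrichment as a growth rate. When most of the pool cannot grow, even a poor grower can score enormously. Each mutant also normally has just one insertion, so the scores do not test combinations. They tell her to try A first, and they leave open whether it will suffice.

Answer 2. Both belong. She should list regulators with positive glutarate scores regardless of their distance from the leader. Fitness above 1 with a t-score above 4 on at least one test substrate is a workable filter. B is a reasonable partner because it is strongly enriched on a related acid, is neutral on the control, and has catabolic neighbors. The targets of its homologs could add support.

A weak hit can matter greatly. In one Ralstonia strain, losing the top repressor gives very little growth on glutarate and losing a weakly enriched repressor gives none, while losing both gives robust growth. The two might control different enzymes of the pathway, but that is unconfirmed. Only that pair is known to act this way, so she needs growth curves for her isolate.

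Answer 3. She should delete A in frame and grow the mutant beside the wild type, in replicate, with glutarate as sole carbon source. If growth is poor, she should add the B deletion, even if B's deletion alone produces no growth. She then compares the double, both singles and the wild type for lag, rate and final density. Adipate and suberate belong in this comparison, since a neutral pool score can hide a growth cost. If the double also fails on glutarate, she should retest clones isolated from the enriched pool.

She keeps the A deletion if it grows well enough on the substrates she needs. Otherwise, she discards neither gene until she has tested the double.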